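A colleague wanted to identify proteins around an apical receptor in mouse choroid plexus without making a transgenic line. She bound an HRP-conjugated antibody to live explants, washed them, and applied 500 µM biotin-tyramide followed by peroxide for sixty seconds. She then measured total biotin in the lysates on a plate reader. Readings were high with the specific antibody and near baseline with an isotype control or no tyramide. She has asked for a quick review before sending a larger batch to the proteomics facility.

Hold the large batch, and lower the tyramide dose until microscopy shows biotin sitting on the receptor.

An antibody positions HRP, but it does not control how far the radicals go. At this dose they may use up local targets and reach the basement membrane beneath the epithelium, leaving it far brighter than the apical surface. A plate reader adds all those locations together. The controls are equally uninformative about distance, since removing bound enzyme or tyramide abolishes near and far labelling alike. Optimising for the highest reading could therefore select the worst condition.

I suggest this pilot.

1. Divide explants among 500, 50, 40, 20 and 10 µM tyramide with the antibody amount fixed. Give each 30 minutes in substrate and exactly one minute in 1 mM peroxide, then quench. Do not stop at 50 µM, which may still be too much.
2. Add a 500 µM sample quenched after 15 seconds, as another way to limit radicals.
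3. Fix the tissue and detect the bound antibody and biotin in separate channels. Scan from the apical surface into the stroma, and record the separation of the peaks.
4. Score individual cells for biotin using R = (receptor-domain intensity − background) / (basement-membrane intensity − background).
5. If there is deep signal, digest a fixed, labelled explant in 0.05% collagenase for 30 minutes. Its loss implicates matrix. Turn up the laser afterwards to look for weak apical staining.
6. Adopt a condition that combines high R, aligned peaks and repeatable detection, and image a piece of the final batch.

The saturation explanation is an inference, and the doses derive from sparse imaging of genetically encoded HRP in flies. The conjugate shares that chemistry, but its working range must come from this pilot. A move to slices, or to a receptor in another membrane domain, will need its own series.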